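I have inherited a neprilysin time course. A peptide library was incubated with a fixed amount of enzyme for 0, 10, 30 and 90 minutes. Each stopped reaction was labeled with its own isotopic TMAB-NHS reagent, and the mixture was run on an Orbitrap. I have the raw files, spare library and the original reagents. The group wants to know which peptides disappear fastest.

My first impulse is to fit a decay to everything. But each time point has its own reagent preparation, so time and tag are confounded. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, moving signal away from the mass I would follow. With f as the fraction diverted, my measured ratio is the true ratio × (1 − f at that time) / (1 − f at zero). An impure 90-minute tag would look like slow digestion, and high resolution cannot bring that signal back.

First I will search with TMAB on N-termini and Lys, permitting nontryptic ends to catch products. The variable modifications will be Met oxidation, one or two iodines on Tyr and His (+125.897 and +251.793 Da), and Cys cyanylation (+24.995 Da). I will accept identifications when tags equal free amines, the charge makes sense, and b or y ions explain most major fragments.

Then comes the decision that matters most. Every sequence with Cys, Tyr or His leaves the quantification, however convincing its curve. Deleting just the iodinated and cyanylated entries would leave their depleted parents in my table, and the search may miss some side products anyway. This could cost half the library.

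For the rest, I will compute 1 − intensity at time t / intensity at zero and rank peptides by how early they decline, requiring a consistent trend. Rising peptides get their own table as candidate products.

In the repeat, I will shuffle the tags, since digestion follows time while an artifact stays with its reagent. I do not know that our batches are affected, so I will also label identical untreated aliquots with all four and compare ratio scatter between excluded and retained peptides. Only equal channels with negligible side products would justify restoring the excluded set. Until then, those residues are untested, and any important peptide containing them needs a label-free assay.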